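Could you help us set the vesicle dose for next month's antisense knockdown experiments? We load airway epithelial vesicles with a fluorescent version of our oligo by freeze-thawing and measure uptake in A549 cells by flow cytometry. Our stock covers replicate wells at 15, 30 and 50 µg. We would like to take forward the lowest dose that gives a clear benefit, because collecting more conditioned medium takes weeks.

Build the dose curve from unpurified loading mixtures. Ultracentrifuging such small samples even once can strip out nearly all vesicle-associated signal, so you might choose an excessive dose or abandon a usable carrier.

1. Load each dose with 1 nmol of oligo in 20 µL of Opti-MEM.
2. Transfer everything to about 100,000 cells, ending at 250 µL of medium with vesicle-depleted serum.
3. Prepare vesicle-free wells with the same buffer and the full 1 nmol, giving 4 µM throughout. Most oligo probably remains free, so matching only the loaded amount would flatter the vesicles.
4. Include untreated and lipofected cells. Incubate for four hours, wash the cells and acquire.
5. Plot fluorescence at each dose minus free-oligo fluorescence, and record the percentage positive.

Carry forward the lowest dose with a reproducible excess, which may be modest. That excess does not establish cytosolic delivery, so keep the free-oligo arm in your knockdown tests. If naked oligo already enters readily, you will need purification, with a larger prep and verified recovery.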